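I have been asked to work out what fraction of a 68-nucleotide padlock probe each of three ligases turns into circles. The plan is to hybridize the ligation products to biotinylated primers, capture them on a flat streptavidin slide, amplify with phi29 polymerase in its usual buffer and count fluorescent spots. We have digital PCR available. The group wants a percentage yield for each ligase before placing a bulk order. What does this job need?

A yield calculated from spots combines three things: ligation, capture and detection. Unless I know the last two, I will blame their losses on the ligase.

Detection worries me most. In ordinary buffer, products on a flat streptavidin surface can spread into dim patches with several peaks, so I could overlook some and count others twice. I want 15% PEG 4000 in the amplification, since it can give about one bright, round spot per captured circle. Compaction oligonucleotides would shrink the products, but they can leave far fewer spots, so I will omit them.

Near-complete detection is established for circles of this length with one particular slide and polymerase. I need to check ours, so this is my order of work.

1. I will pilot about 100 fM circles in duplicate at 0% and 15% PEG, with a no-circle blank. I will hold imaging and analysis settings constant and look at the raw images. If PEG helps, I will titrate from 10% to 20%. If both look poor, I will check ligation, capture, enzyme and coating.
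2. For every run, I will capture primed circles for two hours at 37 °C from 40 µl of 5 mM Tris (pH 7.5), 0.5 mM EDTA, 0.05% Tween 20 and 1 M NaCl. About half may stay unbound, so I will save the liquid.
3. I will amplify for two hours at 37 °C in 40 µl of phi29 buffer with the PEG, 0.25 mM dNTPs and 8 units of polymerase.
4. I will stain and count a dilution series within roughly 1 fM to 10 pM, watching for merging at the top.
5. I will measure input and unbound circles by digital PCR across the ligation junction. Their difference estimates capture, and total spots divided by that difference gives detection efficiency.

Ligation yield is then total spots ÷ (detection efficiency × captured fraction × probe molecules in the aliquot applied). I will recommend a ligase only once both corrections are measured.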